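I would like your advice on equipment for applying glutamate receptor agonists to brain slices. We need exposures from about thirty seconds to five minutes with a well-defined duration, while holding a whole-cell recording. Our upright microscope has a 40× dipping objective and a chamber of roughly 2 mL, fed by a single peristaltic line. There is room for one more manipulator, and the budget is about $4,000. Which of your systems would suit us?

I don't sell equipment, but I'd choose a gravity-fed, valve-controlled local perfusion system, since your bath takes minutes to exchange. Warner, ALA Scientific and AutoMate Scientific are worth asking for quotes, and used equipment may help with the budget. You need:

1. A four-channel pinch-valve controller, triggered by your digitizer.
2. A low-dead-volume manifold with a 200 to 350 µm tip that fits under the objective.
3. A manual manipulator to hold it about 0.5 mm upstream of the cell.

Switch between ACSF and agonist at matched flows of about 0.3 mL/min, with the bath running. Check timing with dye, allowing extra seconds for tissue penetration. For minutes-long NMDA exposures, keep a channel for a 100 µM APV chase, since lingering agonist may prolong the stimulus and leave some cells irreversibly depolarized. A puffer is better for subsecond pulses, while whole-slice treatment calls for a smaller chamber with valves near the inlet.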